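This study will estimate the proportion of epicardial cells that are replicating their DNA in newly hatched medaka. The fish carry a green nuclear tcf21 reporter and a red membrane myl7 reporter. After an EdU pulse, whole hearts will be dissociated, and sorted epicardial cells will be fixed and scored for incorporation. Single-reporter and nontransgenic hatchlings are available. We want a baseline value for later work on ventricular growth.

Most people would begin by sorting green, red-negative cells and dismissing double positives as doublets. However, in larval zebrafish some ventricular epicardial cells show weak myocardial reporter signal. If medaka are similar, that gate would remove ventricular cells and weight our EdU estimate toward the outflow tract. The evidence comes from one zebrafish reporter pair at one stage, so we will let imaging decide.

1. Before fixing any gate, we will image intact hatchling hearts confocally at settings that detect dim red signal. We will count green-only and double-positive cells by region in individual sections, since projections blend epicardium with underlying muscle.
2. We will set cytometer thresholds with the control hatchlings and examine red intensity across every live green singlet.
3. If imaging places double positives in the epicardium, we will keep them in the epicardial gate. If epicardial cells lack red signal, we will gate strictly. Cardiomyocytes will be defined as red and green-negative.
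4. We will calculate what exclusion would cost. For V ventricular cells, O outflow tract cells and an excluded ventricular fraction f, the outflow tract share changes from O/(O+V) to O/[O+(1−f)V], assuming equal recovery. Hypothetically, losing half the ventricular cells would turn a one-fifth share into one-third.
5. We will compare the double-positive fractions from imaging and sorting, since an excess in the sort could indicate real doublets. An unfixed aliquot should be enriched for epicardial markers and depleted of sarcomeric transcripts relative to cardiomyocytes, although this cannot demonstrate regional balance.
6. We will report EdU-positive cells divided by all epicardial cells scored, stating the gate used. Because an inclusive gate still admits outflow tract cells, we will remove that region before dissociation in pools intended for the ventricular baseline.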